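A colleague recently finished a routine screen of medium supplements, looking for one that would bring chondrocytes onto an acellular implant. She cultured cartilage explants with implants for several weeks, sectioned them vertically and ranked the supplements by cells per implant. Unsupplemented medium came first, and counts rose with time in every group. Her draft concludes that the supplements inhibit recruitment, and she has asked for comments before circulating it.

Cells that reach an implant in prolonged explant culture seem to come mainly from the eroding articular surface. A supplement that preserves the matrix can therefore rank below a deteriorating control, and the draft's conclusion does not yet follow.

The essential revision is to pair every count with an erosion grade from the same section. She should code the slides and rate the full surface as smooth (0), missing its thin lamina splendens (1), moderately eroded (2) or completely lost (3), using uncultured tissue to gauge handling damage. With one summary per explant, she should plot both measures by supplement and harvest, then present her original ranking beside a comparison at similar erosion and culture time.

If supplemented explants are smoother, protection could explain their low counts, and attraction remains possible. If the groups share almost no grades, she should state that release and attraction cannot be distinguished.

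Findings differ between laboratories, causation is unproven and grade matching has not been validated, so she should test the relationship in tissue from several animals.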